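A microRNA counting panel is meant to show how much of each small regulatory RNA a sample holds. Yet the first human nCounter panel can, for unknown reasons, miss miR-124 in induced neurons where it dominates. Every other microRNA then gets too large a share.

A draft bacterial genome is meant to list an organism's genes. When built from short unpaired reads, it can be nearly full length while lacking many transfer RNA genes, because their repetitive clusters break the assembly.

Both methods recover some sequences worse than others and still deliver a plausible result.

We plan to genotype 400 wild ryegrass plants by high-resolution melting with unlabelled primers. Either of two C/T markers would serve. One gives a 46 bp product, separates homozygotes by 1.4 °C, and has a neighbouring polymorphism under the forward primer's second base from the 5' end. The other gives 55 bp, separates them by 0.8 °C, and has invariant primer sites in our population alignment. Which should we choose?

A heterozygote is also a mixture, and its composition survives copying only if both members are recovered equally.

| Method | Member at risk | Misreading |
|---|---|---|
| Panel | miR-124 | Another microRNA dominates |
| Assembly | Clustered genes | The cell lacks them |
| First marker | Allele on the mismatched chromosome | The plant is homozygous |

Only the pattern is shared. Here, weaker annealing probably delays one allele's amplification, and later cycles preserve the deficit. Although evidence is limited, even a 5' mismatch can push a heterozygote's curve toward the homozygote of the perfectly matched allele.

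Choose the second marker, whose separation is adequate. Because alignments can miss variants, screen about two dozen diverse plants, expecting one heterozygote shape in normalised and derivative plots. If another persists on repetition, use outside primers to sequence about 500 bp from an unusual heterozygote, a normal one and a homozygote. Replace the assay if either primer site varies.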